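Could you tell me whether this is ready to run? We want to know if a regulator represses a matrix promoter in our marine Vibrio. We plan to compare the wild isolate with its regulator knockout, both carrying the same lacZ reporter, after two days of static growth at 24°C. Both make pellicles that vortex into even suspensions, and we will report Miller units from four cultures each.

With any two-strain comparison, I first ask whether the shared background has been altered for convenience, since such changes can modify a mutation's effect. In biofilm work, the usual alteration is a matrix gene deletion that prevents clumping. In Vibrio fischeri, this can make a regulator seem to repress a promoter that it barely affects in matrix-producing cells.

That problem requires a disabled matrix pathway, however, and you are working directly in the wild isolate. Nor do you need to disable anything, because suspensions that mix evenly give usable optical densities. Your pair already represents the cells you want to describe.

Go ahead with those two strains. Grow them side by side, vortex each whole culture, measure Miller units, and report the regulator's effect as both a fold change and an absolute difference.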